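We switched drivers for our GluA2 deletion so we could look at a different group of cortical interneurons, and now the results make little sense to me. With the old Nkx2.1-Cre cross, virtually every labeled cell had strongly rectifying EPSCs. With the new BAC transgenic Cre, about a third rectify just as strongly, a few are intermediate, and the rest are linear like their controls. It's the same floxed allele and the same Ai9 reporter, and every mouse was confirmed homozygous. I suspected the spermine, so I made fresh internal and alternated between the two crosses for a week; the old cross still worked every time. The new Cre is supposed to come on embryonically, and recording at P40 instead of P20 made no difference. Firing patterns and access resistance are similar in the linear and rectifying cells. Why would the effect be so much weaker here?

My best bet is that the new Cre deletes Gria2 in only some of the cells it labels. The same allele can delete almost completely with one driver and patchily with another, even an embryonic one. Ai9 recombines very easily, so weak or brief Cre expression can turn a cell permanently red while leaving one or both Gria2 copies intact. Your strongly rectifying cells would have lost both, the linear cells would retain at least one, and the intermediates may have one copy or residual protein. A transient embryonic pulse would also explain why waiting until P40 didn't help, and your interleaved recordings rule out the spermine.

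The old cross may also be flattering the comparison. Many Nkx2.1-lineage interneurons, especially PV cells, have little GluA2 and rectify anyway, so compare those with their own controls.

I would sort out the cause this way:

- Stain for GluA2 and score tdTomato-positive cells in mutants and controls, using nearby pyramidal cells as a positive control. Incomplete deletion predicts that roughly a third are negative in mutants. Use a GluA2-specific antibody, since GluA2/3 antibodies will mislead you.
- Fill recorded cells with biocytin and stain them afterward. Linear cells that retain GluA2 would largely settle it. If staining is ambiguous, use qPCR for the floxed exon in DNA from sorted red cells.
- If linear cells really lack GluA2, check for NMDA or other currents contaminating the response at positive potentials. With NMDA and GABA-A receptors blocked, 50 to 100 µM NASPM should strongly inhibit their EPSCs.

For the fix, I would breed Gria2 flox/null mice so that Cre has only one copy to remove, with Cre-positive littermates carrying one null and one wild-type allele as controls. If deletion remains patchy, switch to a knock-in driver with sustained expression, or use AAV-Cre with an interneuron enhancer if postnatal deletion suits your question.

Meanwhile, don't treat red as meaning knockout. Report the distribution of rectification indices per cell, because the mean makes a full effect in some cells look like a weak effect in all. You can still use this cross by analyzing other outcomes separately for cells inside and outside the rectification range of controls matched for age and lineage. Budget about three recordings per strongly rectifying cell. The linear red cells then serve as controls within the same slice: if they resemble wild type while rectifying cells differ, the effect is probably cell autonomous.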